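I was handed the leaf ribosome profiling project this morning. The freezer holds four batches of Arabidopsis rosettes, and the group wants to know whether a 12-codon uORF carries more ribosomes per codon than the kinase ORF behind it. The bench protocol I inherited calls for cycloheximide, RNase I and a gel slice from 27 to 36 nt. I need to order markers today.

Which ribosomes would I miss? Those with unfilled A-sites leave 21–25 nt fragments, even in cycloheximide. Their share depends on the lab: generally small, possibly half. They can favor start regions and, going by just one lab, stops and leaders. My uORF is practically all start and stop, so it would probably lose proportionally more than the kinase, although maybe not much.

I'll order markers for 20–38 nt instead. Since labs disagree, I'll check the short reads for periodicity and see whether including them raises my uORF-to-kinase density ratio.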